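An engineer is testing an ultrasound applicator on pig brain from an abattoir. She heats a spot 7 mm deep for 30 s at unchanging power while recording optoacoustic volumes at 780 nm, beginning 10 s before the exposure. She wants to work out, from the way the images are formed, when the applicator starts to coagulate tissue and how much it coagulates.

Begin with S ∝ ΓμΦ, the product of the Grüneisen parameter, absorption and local fluence. Dividing by the baseline median B cancels fixed factors, so (S − B)/B tracks their relative changes.

At constant power, temperature approaches a plateau. Since Γ increases with temperature, intact tissue approximately follows A(1 − exp(−t/τ)).

Coagulation increases scattering, which probably reduces Φ inside the lesion. Once that fractional loss outpaces the gain in Γ, the signal falls despite continued heating. The core may finish below its surroundings, so damage must be inferred from an interrupted rise, and brightness can mislead.

Similarly heated points lie roughly on shells of r = √(x² + y² + (z/h)²), with z along the beam and h the axial-to-lateral focal ratio. Average in 0.25–0.5 mm shells, excluding voxels that fall immediately, and fit only the powered period. The innermost downturn estimates onset. The outermost shell with a real, interrupted rise and R² below about 0.95 gives two radii, which coarsely bracket V = (4/3)πhr³.

Findings differ among laboratories, so she should test both the downturn and the cutoff histologically.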